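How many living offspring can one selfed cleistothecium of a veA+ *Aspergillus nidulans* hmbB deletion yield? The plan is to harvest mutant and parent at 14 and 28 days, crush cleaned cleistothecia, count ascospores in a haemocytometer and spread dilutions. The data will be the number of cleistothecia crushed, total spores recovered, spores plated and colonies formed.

A colony appears only if a spore was both made and viable. If n cleistothecia release S spores, and P plated spores give C colonies, then:

Live spores per cleistothecium = (S/n) × (C/P).

The first factor depends heavily on the selfing plate. Taped and ordinary unsealed plates leave this mutant's cleistothecia barren or miniature, putting S/n tenfold or more below what is attainable. The parent fruits regardless and gives no warning. Therefore use 40–45 mL of complete medium in each 9 cm dish, covered but never sealed, at 37 °C in the dark. Let colonies keep free margins, where a few normal-sized cleistothecia will form, and calculate separately for large and miniature ones.

The second factor stays small even at normal size, so P must run into thousands, with cleistothecia pooled as necessary.

Age raises the first factor and lowers the second. Expect about ten or fewer live spores each at two to four weeks, and none by six. The best harvest day is not established, so keep both dates and report each with agar volume, closure and sampling position.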